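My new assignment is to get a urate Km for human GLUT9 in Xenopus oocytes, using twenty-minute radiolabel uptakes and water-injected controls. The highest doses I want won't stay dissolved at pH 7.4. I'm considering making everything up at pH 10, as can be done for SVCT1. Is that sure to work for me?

No. That tolerance is known for human and mouse SVCT1 in HEK293 cells over five minutes, and my protein, cells and timing all differ. Still, dismissing alkali untested could cost me the top of my curve.

I'll compare control-subtracted uptake of 10 µM urate at both pH values, with equal sodium, for my full incubation. If the rates agree, the pH holds and the oocytes stay intact, I'll run the series at pH 10 and label the constants accordingly, because matching tracer rates can hide a changed Km. Otherwise I'll report rate divided by concentration at pH 7.4.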